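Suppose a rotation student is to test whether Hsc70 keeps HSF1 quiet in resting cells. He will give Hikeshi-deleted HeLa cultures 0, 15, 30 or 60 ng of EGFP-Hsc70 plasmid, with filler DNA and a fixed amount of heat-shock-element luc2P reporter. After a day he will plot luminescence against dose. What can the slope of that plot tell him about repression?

Near steady state, light is proportional to the rate of luciferase production multiplied by the enzyme's active lifetime. Hence:

Fold change in light = fold change in production × fold change in active lifetime.

Repression acts on production, and Hsc70 has to be nuclear to exert it. With its carrier Hikeshi deleted, plain EGFP-Hsc70 gives an upward slope, as does an export-tagged version. Attaching a nuclear localization signal turns the slope steeply downward. The student thus needs that construct for his test, with the other two titrated as controls.

Failure to enter the nucleus accounts only for the absence of a fall. For the climb, one hunch is that spare chaperone lengthens the life of luciferase, a known HSP70 client. You could also bet on production really going up, say through cochaperones being detained in the cytoplasm.

One light reading cannot determine two factors, so he needs a measure of transcription that bypasses the enzyme. He should run qPCR for HSPA1A and DNAJB1, and accept repression if nuclear-targeted Hsc70 pulls down these messages as well as the light.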